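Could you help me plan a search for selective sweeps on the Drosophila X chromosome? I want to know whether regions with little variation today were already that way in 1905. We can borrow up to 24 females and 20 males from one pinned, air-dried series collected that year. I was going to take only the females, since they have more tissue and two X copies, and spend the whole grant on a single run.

Take the males too, and split that run into stages. Poor coverage hides heterozygotes, which could make a region look swept, and your females are the likelier source of it. At this body size, DNA condition seems to beat quantity, perhaps because bigger flies spoil for longer before drying out. A male weighing just 1 mg can still deliver a good genome.

1. Keep money for weak libraries. Allow a third to a half of 24 females and a tenth of 20 males, making 10 to 14, mostly female.
2. Budget separately for the male X, which has one copy and half the autosomal depth.
3. Skim every library, then adjust for insert length, mapped fraction and duplicates. Check whether your females really are worse on the autosomes, since evidence is limited and not every lab finds this.
4. Add reads below 10× or 80% breadth while new molecules keep appearing. If a female stays weak, call her majority base and count one X allele.
5. Drop singletons from the sweep scan if they show excess A/T, a sign of deamination.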